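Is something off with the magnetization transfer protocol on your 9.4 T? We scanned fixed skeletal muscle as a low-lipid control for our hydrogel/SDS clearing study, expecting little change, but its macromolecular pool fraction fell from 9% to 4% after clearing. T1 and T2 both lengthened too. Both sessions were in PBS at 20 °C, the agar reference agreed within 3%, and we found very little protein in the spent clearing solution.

Probably not. The stable agar argues against a protocol fault, and longer T1 and T2 fit a real tissue change, even without protein loss.

- Swelling is likeliest. Cleared tissue can stay expanded in PBS, so matching the buffer doesn't match water content. About 30% linear expansion gives 2.2 times the volume, enough to dilute 9% to 4%. Compare volumes in your existing images and, as a rough check, see whether 4% times the volume ratio comes close to 9%.
- SDS also denatures proteins and removes membranes, making the remaining material more mobile and less visible to MT. Suspect this if swelling falls short.
- Fitting could exaggerate the drop if T1 or other constraints were carried over, so refit using each session's T1, B1 and B0 maps.

Next time, include hydrogel-only and SDS-only muscle plus blank gel, and wash thoroughly before scanning. Check that your protein assay tolerates SDS, as BCA does up to about 5% but Bradford does not. Measure swelling in your main samples too before attributing their changes to lipid loss.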